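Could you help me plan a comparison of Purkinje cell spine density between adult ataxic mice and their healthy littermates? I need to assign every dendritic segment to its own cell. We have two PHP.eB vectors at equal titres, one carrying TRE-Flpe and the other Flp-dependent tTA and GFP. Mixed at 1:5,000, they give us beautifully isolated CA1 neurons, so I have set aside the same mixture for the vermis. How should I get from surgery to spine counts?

Most people would inject the proven hippocampal mixture, but it will probably leave you almost no spines to count. A cell lights up only when leaky Flpe from the driver recombines the GFP amplifier and starts tTA feedback. That happens less readily in Purkinje cells, which need roughly 30–300 times more driver than CA1 neurons.

Start at a driver:amplifier ratio of 1:30. Combine 3 µl of amplifier, 1 µl of tenfold-diluted driver and 1 µl of twofold-diluted constitutive red marker virus. Prepare 1:10 and 1:100 as well, changing only the driver. Never thin the whole mixture, because activation drops nonlinearly with genomes per cell.

Inject about 250 nl into replicate pilot mice and examine native fluorescence after three weeks. Count green cells among red Purkinje cells, expecting around one in ten. Strong red with little green calls for more driver, while weak red suggests poor delivery or tropism.

The 1:30 figure rests on little evidence, so confirm it in both genotypes. Then count spines at the ratio that separates arbors just outside the injection centre.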